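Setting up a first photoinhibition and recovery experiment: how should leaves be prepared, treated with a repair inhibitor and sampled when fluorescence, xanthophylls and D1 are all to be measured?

I would use leaf discs, with lincomycin as the repair inhibitor and a matched water control. It blocks chloroplast translation with fewer side effects than chloramphenicol or streptomycin.

1. Choose mature leaves of similar age from at least four plants, treating each plant as a replicate. Harvest at the end of the night, when zeaxanthin is low.

2. Feed 1 to 3 mM lincomycin through petioles recut under water, for about three hours in dim light, then punch 10 mm discs. If uptake is poor, vacuum infiltrate discs and let the waterlogging clear, treating controls identically.

3. Dark adapt for 30 minutes and measure Fv/Fm. Expect about 0.80 to 0.83 in both groups.

4. Float discs upper side up on their treatment solution under about 1,000 to 1,500 µmol photons m⁻² s⁻¹ for one to two hours. Hold them at growth temperature with a water bath. Pilot this first, aiming for a control Fv/Fm near 0.5.

5. Allow recovery at 10 to 20 µmol photons m⁻² s⁻¹, because repair needs some light. Sample before and after high light, then at 0.5, 1, 2, 4 and 6 hours, including some unstressed discs.

6. Take three discs per plant, treatment and time. Blot and freeze two immediately in liquid nitrogen for pigments and D1, and store at −80 °C. Measure the third after a fixed 20 minutes of darkness, recording Fo and Fm as well as their derived ratio.

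7. Extract pigments in cold acetone under dim light for HPLC, using a method that separates zeaxanthin from lutein. Load D1 blots by equal leaf area, with a dilution series of the starting sample to check linearity.

Lincomycin should deepen the Fv/Fm decline and largely prevent slow recovery. If it does neither, check uptake first. Little D1 loss in water controls is normal, because replacement keeps pace and the antibody also detects inactive protein.

Run pigments for both groups even where their Fv/Fm matches. Streptomycin can slow the conversion of zeaxanthin back to violaxanthin without changing Fv/Fm, and lincomycin may or may not do the same.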